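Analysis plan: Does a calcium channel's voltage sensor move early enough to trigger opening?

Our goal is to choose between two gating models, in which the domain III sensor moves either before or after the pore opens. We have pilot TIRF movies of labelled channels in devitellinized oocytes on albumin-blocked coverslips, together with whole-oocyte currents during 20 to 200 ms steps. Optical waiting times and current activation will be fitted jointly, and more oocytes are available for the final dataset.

These movies come from membrane facing glass, whereas the currents come mainly from membrane facing the bath. The imaged patch charges through the intervening saline with τ ≈ ρCa²/(6h). Taking resistivity ρ = 0.8 Ω·m, specific capacitance C = 0.01 F/m² and contact radius a = 200 µm, a gap h of 5 nm gives roughly 10 ms, and 50 nm gives 1 ms. Folding lengthens both. An early sensor could therefore appear to follow opening.

Albumin adds only nanometres, so the pilot timings will be excluded. The essential change is a hydrated polyethylenimine (PEI) cushion, which despite its positive charge keeps a conductive space within the roughly 100 nm illuminated layer.

1. Clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This demands training, protective equipment and a fume hood. Exclude organics and never seal the vessel.
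2. Rinse abundantly and store under water. Immediately before use, dry with nitrogen and attach a cured silicone chamber.
3. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, near pH 7.4.
4. Apply PEI (molecular weight about 750,000) in this saline for 30 minutes at about 8.6 mg/mL, which is 200 mM taken as monomer units. Rinse extensively with saline and keep the chamber filled.
5. Shrink each oocyte hypertonically, peel it and lower it onto the coating.
6. Measure underside charging with di-8-ANEPPS on PEI and bare glass. Unless charging on PEI is several times faster than the quickest modelled transition, adjust the coating or reduce contact area.
7. Confirm that single molecules stay visible and that their average matches the macroscopic fluorescence.

Only then will we fit both models. Cushion thickness, alternative coatings and submillisecond clamping remain uncharacterized, so any ordering that rests on fast kinetics must also hold in cut-open voltage-clamp fluorimetry.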